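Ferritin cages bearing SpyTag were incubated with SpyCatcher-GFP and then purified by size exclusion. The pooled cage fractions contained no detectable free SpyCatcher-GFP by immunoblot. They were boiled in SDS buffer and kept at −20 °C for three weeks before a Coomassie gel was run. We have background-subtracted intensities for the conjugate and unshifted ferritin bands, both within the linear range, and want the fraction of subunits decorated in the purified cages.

Analysis plan: Storing boiled samples can inflate apparent coupling when unreacted SpyCatcher and SpyTag remain together, because bonding may resume after denaturation. Here the free SpyCatcher-GFP was removed before boiling, so the leftover tags had essentially nothing to react with during the three weeks.

We will therefore use the existing gel as usual. The decorated fraction is (C/Mc)/(C/Mc + U/Mu), where C and U are the conjugate and unshifted ferritin intensities and Mc and Mu are their molecular masses. We will report this as our estimate, with no storage adjustment or repeat reaction.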